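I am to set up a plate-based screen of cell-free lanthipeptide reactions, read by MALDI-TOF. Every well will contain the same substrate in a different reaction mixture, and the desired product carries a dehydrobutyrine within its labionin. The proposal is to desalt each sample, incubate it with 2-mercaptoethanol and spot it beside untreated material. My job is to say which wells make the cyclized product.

Above all, I need a separate aliquot from each well for iodoacetamide. A gain of 57.02 Da reveals free cysteine, which bears directly on ring closure. Rejecting wells for a 78.01 Da mercaptoethanol adduct could discard my best reactions. In at least one scaffold, dehydrobutyrine just after the central labionin residue mostly reacts within five hours under mild conditions, while its linear counterpart stays untouched.

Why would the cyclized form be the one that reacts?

The cause hasn't been established. The ring might distort the residue into a better Michael acceptor, or the linear chain might hide it by folding or aggregating. Whether my scaffold does the same is something I'll check on structurally confirmed product. A silent linear control won't prove that an adduct means dehydroalanine.

Blocked cysteine still leaves two possibilities of equal mass, labionin and lanthionine plus dehydroalanine. I'll therefore shortlist wells whose dehydrated product takes up no iodoacetamide, and accept those in which hydrolysis, derivatization and LC-MS confirm labionin.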